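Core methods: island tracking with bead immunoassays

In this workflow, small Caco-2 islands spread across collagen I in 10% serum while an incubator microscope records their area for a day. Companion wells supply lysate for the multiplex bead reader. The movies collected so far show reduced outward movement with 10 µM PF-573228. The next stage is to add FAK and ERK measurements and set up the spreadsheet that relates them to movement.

Phospho-ERK reflects the balance of many activating and inactivating inputs, so inhibiting one upstream kinase can leave it higher than before. With PF-573228, migrating Caco-2 islands can show a clear increase by one hour and close to a doubling at 24 hours, despite reduced FAK phosphorylation. A spreadsheet that allows only 0–100% inhibition would erase this response.

1. **Reserve treated and vehicle wells for the first hour and the last frame.** You need both times to separate lasting effects from transient ones. Treat these wells exactly like the filmed wells, as pulsed and continuous exposure can give different answers.
2. **Read phospho-ERK, FAK-pY397 and both totals from every lysate.** This applies to MEK inhibitor wells too, where FAK phosphorylation may climb.
3. **Report an uncapped fold change.** Enter (treated phospho/total) ÷ (same-time vehicle phospho/total) and apply a two-sided test, so that values above one count as findings.
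4. **Size the experiment from a pilot.** Endpoint ERK is usually the most variable reading and may demand the most independent cultures.
5. **Base the drug's pass criterion on reduced pY397.** A criterion based on falling ERK would reject successful treatments.
6. **Fill in the time course when a response switches sign.** Matching those samples to movie segments shows whether slowing coincides with suppression.
7. **Challenge an overshoot before explaining it.** Vary the dose and use knockdown or a second, unrelated inhibitor. Persistence argues against off-target activity, though the proposed loss of negative feedback has not been tested.

Repeat the early and late measurements whenever you change line, dose, serum or density. The evidence for a rise is narrow and other labs' findings are mixed: FAK inhibitors can lower phospho-ERK in HeLa cells and leave it unchanged in mesothelioma cells.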